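A synthetic chemist would naturally assume that removing methyl groups from two sulfur atoms leaves both sulfurs in place. Yet with certain linked aromatic rings, hot thiolate can eject one sulfur and close a new ring, possibly because that ring is aromatic. The NMR spectrum still shows the expected symmetry and loss of methyl signals.

Evidence that the intended change occurred does not establish that the rest of a molecule survived.

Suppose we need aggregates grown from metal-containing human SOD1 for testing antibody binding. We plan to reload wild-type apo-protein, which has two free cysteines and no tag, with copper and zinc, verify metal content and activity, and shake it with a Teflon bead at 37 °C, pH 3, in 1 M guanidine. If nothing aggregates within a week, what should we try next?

Before shaking harder, consider that the starting material will have passed through a reactive step, which may alter groups that nobody examines. Copper corresponds to the hot thiolate, and the metal and activity assays to the satisfactory spectrum, although the chemistry differs. We could wrongly decide that metalated SOD1 cannot supply our aggregates.

Fully loaded, fully active reconstituted SOD1 can carry irreversibly oxidized cysteines and fail to aggregate where cell-metalated protein succeeds. Oxidation is the probable reason, but the link is correlational. Unlike the chemist, we can simply skip the troublesome step, because cells insert metals for us.

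1. Take SOD1 as isolated and measure its metals, since copper sites are often underfilled.
2. Label as-isolated, apo and reloaded samples at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. Compare shifts by SDS-PAGE.
3. Shake as-isolated and reloaded protein side by side, expecting the former to aggregate after a lag of some hours.
4. If only the as-isolated protein aggregates, use it for the antibody work and record its starting occupancy.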